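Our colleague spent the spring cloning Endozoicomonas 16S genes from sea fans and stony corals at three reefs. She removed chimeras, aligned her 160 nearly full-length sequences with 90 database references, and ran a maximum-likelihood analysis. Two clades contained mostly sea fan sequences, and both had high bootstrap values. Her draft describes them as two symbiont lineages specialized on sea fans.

These are single clones from Endozoicomonas, a genus whose genomes can hold divergent 16S copies. Her two lineages could be two copy types from one symbiont, and uneven sampling of those types could produce the host pattern. Neither chimera screening nor bootstrapping would reveal this.

She should align her data with individual copies from complete genomes or cloned isolates, looking for blocks that differ within strains and recur across strains. Those positions let her type all 250 sequences, including the references. After setting ambiguous ones aside, she should keep the type commonest among references and tally losses per host. Losing something like a third would be unsurprising, and any substantial second type deserves its own analysis.

Her reliance on one tree also needs fixing, since methods may conflict on roughly two-thirds of splits after filtering. She should realign with outgroups, run likelihood, parsimony, and Bayesian analyses, and claim only clades in their strict consensus.

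Finally, she should mark types on an unfiltered tree. If one strain's copies occupy both sea fan clades, that division cannot demonstrate two symbionts.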